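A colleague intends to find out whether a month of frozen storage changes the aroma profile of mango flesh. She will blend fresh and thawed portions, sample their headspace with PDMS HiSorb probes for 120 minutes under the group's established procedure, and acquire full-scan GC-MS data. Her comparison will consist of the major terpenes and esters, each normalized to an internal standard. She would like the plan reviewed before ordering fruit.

The probes have steel cores, which matters in some mango work. They can miss methanethiol added to the purée at hundreds of µg/kg. In fresh flesh, a PDMS probe can also give up to about four times the dimethyl trisulfide signal of a thin-film SPME device paired with a glass-jacketed PDMS stir bar, though which is nearer the truth is unknown. A methanethiol project would therefore start with that pair at 40 °C for 150 minutes. It would also check recovery by spiking the fruit with the thiol alone, because experience varies from lab to lab.

Her comparison, however, rests entirely on major terpenes and esters, for which the procedure is already established. Sulfur compounds may appear in the full-scan files, but they enter none of her calculations. An absent methanethiol peak or a taller trisulfide peak would leave her conclusion about those terpenes and esters unchanged. Switching samplers would mean validating a new procedure with no gain for this question.

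The plan is approved as written, and she can order the fruit.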